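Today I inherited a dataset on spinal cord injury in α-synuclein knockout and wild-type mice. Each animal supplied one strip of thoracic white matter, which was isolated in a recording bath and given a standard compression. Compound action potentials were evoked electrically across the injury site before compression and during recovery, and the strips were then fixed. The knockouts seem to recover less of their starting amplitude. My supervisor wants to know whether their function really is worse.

The natural first move is to divide each recovered amplitude by its baseline and compare genotypes, and that is right here. I would hesitate over walking scores, because injured knockouts can step poorly despite good axon sparing, probably through weak dopamine drive. But these are isolated axons fired by an electrode, so the readout needs no descending drive to stepping circuits. An agonist challenge has nothing to resolve. I'll compare the ratios, counting each mouse once, and read a reliable reduction as poorer recovery of conduction.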